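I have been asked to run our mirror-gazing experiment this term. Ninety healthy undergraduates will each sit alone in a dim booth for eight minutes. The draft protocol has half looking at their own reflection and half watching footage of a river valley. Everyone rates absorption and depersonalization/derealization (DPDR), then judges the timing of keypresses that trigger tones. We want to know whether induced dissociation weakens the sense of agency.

What will the river group actually experience? Watching passively, alone in low light, can itself raise DPDR in people with average or high trait dissociation. I would be comparing two inductions and might lose about half the agency difference, though that figure is shaky.

My main change is to have controls read a factual article on pottery, matching the booth, lighting and duration. The river stays only as a third arm.

I will collect trait scores on another day, and score DPDR and absorption separately at baseline, after the booth and after the keypresses. That task must be immediate and brief, since the state can fade in ten minutes. I will add an agency questionnaire too.

Then I will fit condition × time × trait with repeated measures, contrasting reading with both other arms, then river with mirror.

Reading has little testing behind it and will probably raise absorption, so I must check my readers' DPDR at low, average and high trait levels. If it climbs, similar groups cannot show that dissociation leaves agency untouched.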